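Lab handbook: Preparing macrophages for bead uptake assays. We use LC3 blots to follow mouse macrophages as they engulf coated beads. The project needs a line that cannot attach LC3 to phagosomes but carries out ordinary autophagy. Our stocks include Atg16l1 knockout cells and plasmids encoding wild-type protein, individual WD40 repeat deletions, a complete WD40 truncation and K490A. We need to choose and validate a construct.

1. Choose K490A, confirming the residue numbering for your isoform. It impairs single-membrane lipidation while sparing the Torin1 response. A one-repeat deletion looks similarly modest, but breaks the propeller, virtually eliminates canonical lipidation and can leave FIP200 unable to bind its surviving site. Complete truncation does less damage, yet can still slow induction and suppress resting turnover.

2. Make stable lines at matched expression, keeping knockout, wild-type and truncation controls. Check the wild-type rescue against parental cells, because excess ATG16L1 can inhibit autophagy.

3. Harvest after 0, 1, 3, 6, 12 and 24 hours of Torin1, because a line running hours behind can look healthy at the end. Flux is loading-corrected LC3-II with bafilomycin minus that without.

4. Test resting turnover, which stimulation can mask. Give azidohomoalanine for 18 hours, chase for two, and read the label after another 12. Compare untreated lines directly, since normalizing each to itself erases basal differences.

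5. Confirm the phagosome defect with beads. This guidance derives from HeLa cells and results elsewhere are mixed, so accept the line only after checking both pathways.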